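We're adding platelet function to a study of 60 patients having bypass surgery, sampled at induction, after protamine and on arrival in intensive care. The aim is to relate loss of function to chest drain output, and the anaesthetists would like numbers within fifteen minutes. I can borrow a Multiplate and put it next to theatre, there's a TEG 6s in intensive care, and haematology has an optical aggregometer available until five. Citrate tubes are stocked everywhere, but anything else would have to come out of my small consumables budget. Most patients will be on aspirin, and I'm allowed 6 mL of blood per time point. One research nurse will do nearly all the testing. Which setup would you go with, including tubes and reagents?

I would use the Multiplate beside theatre with citrate tubes, running TRAP in plain saline for the rapid result. It is quick and manageable for one nurse. Optical testing is too slow and misses late cases, while TEG 6s PlateletMapping needs heparin tubes and costly cartridges.

1. Discard the line dead space, then fill one 2.7 mL citrate tube and a small EDTA tube. You need the platelet count to separate dysfunction from low numbers.

2. The usual 30-minute rest would miss your deadline, so start TRAP at a fixed five minutes after drawing. Use plain 0.9% saline, because the calcium that boosts responses in rested citrated blood can lower them this early.

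3. Mix 300 µL blood with 300 µL warm diluent, incubate for three minutes, add agonist and record for six.

4. Run TRAP at 32 µM as the primary measure. Early ADP responses are low with either diluent, so run ADP (6.5 µM) at 30 minutes for the study, using saline with 3 mM calcium chloride. Aspirin will suppress ASPI, so it adds little. Budget for about 400 test cells, including repeats.

5. Pilot both diluents on split samples at five and 30 minutes, since aspirin and bypass may change which works better. Published cut-offs may not apply.

6. Sample consistently, say ten minutes after protamine, and record each test's delay, transfusions, P2Y12 inhibitors and drain output at 12 hours.

Hirudin tubes preserve physiological calcium and are worth buying if money remains, but use one tube type throughout. Agree beforehand how the anaesthetists may act on results, because transfusions prompted by them could mask the association with bleeding.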